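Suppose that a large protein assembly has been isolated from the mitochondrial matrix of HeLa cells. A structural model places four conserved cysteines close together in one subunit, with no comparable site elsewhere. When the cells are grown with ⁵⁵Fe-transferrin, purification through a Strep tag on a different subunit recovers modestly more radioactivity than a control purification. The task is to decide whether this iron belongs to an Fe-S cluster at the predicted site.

Remove the proposed binding site by silencing the cysteine-bearing subunit, a treatment that can leave iron regulation intact.

1. Prepare silenced and control cultures, together with cells carrying an unrelated Strep-tagged matrix protein.
2. Label them and measure lysate ⁵⁵Fe per milligram of protein. Continue only if the values agree.
3. Calculate resin counts per milligram of input. Specific iron exceeds the unrelated protein's value and approaches it after silencing.
4. Immunoblot the tagged subunit and its partners, since the particle may have disassembled.
5. Restore RNAi-resistant wild-type or cysteine-substituted subunit and assay function and assembly. A mutant's failure matters only if it is expressed and the wild type rescues.

Silencing the core assembly factor ISCU2 seems more direct, but it triggers an iron-starvation response. Extra label floods the mitochondria and can contaminate the purification, so a genuine cluster protein may yield unchanged or higher counts. Experience varies between laboratories, and a pilot measuring lysate iron and control-resin counts under that knockdown will show whether your system is affected.

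Assigning the cluster type still requires spectroscopy or structural evidence.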